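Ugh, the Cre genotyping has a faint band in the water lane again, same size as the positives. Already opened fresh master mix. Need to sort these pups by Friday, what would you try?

With fresh master mix ruled out, I'd suspect the primers or water, probably contaminated with old Cre product. Replace both and rerun today, using filter tips, new tubes and pipettes that have never handled PCR product, on a bleached bench away from the gels.

Include two water controls, a known positive, a known negative and an extraction blank. The pattern tells you what to do next:

- If all the negative controls are clean, call the pups.
- If water is still positive, suspect the primer stocks or pipettes, and borrow both from another lab.
- If only the extraction blank and known negative have bands, replace the lysis reagents and take fresh biopsies.
- If the band appears only beside a strong positive, it's probably spillover, so leave an empty lane and close the water tubes before adding any DNA.

Keep to about 30 cycles, since extra cycles bring up trace contamination, and include an internal control so that a failed reaction doesn't pass as negative.

As insurance, order primers today that are specific to your line or lie outside the old amplicon, so that carryover can't amplify. A commercial genotyping service may also make Friday if you ship now.

If time runs out, ear mark everyone, wean by sex and provisionally sort the strong positives, but don't cull until you have a clean run.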